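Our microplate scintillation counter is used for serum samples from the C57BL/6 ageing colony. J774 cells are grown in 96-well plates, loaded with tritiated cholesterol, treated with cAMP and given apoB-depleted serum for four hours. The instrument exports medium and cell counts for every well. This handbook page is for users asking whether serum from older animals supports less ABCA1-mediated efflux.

1. Plan for a signal near 1 percentage point. Mouse serum should give 10-12% overall, but only 0-2 points through ABCA1. Experience with human samples can inflate that share severalfold.
2. Give each serum at least three wells pretreated with 0.3 mM cpt-cAMP for 16-18 hours and three untreated wells. The latter measure the other routes, which dominate the total and can conceal an age effect.
3. Convert readings to 100 × medium / (medium + cells), then deduct the matching serum-free blank to remove background release.
4. Record both totals and treated minus untreated, because that difference approximates ABCA1. Retain negatives, since dropping them biases the mean upward.
5. Confirm that cAMP boosts efflux to lipid-free apoA-I severalfold, because a flat serum response cannot diagnose failed induction.
6. Compare ages using one difference per mouse, as wells are only technical replicates. Set well and animal numbers from a pilot, since scatter can rival the signal.
7. Replace the planning range with your own paired values, because it rests on a single laboratory's experience.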